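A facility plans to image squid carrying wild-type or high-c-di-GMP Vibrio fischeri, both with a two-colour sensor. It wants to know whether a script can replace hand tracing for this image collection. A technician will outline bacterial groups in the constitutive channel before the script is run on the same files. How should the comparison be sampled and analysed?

Most readers will worry that the script could influence the technician, but the tracing comes first.

A subtler issue is that observing live subjects can change them, as urethane anaesthesia slows the retinal rhythms recorded under it. This kind of sensor can likewise leave a high-c-di-GMP strain in small, loose groups, understating its natural aggregation. That misleads only when the images are taken to represent undisturbed bacteria. Here, both methods receive identical pixels, and their agreement on this collection is the entire question.

The facility should proceed with the sensor strains alone. It should sample images randomly across animals from both groups, plot each paired difference in area against the pair's mean, and account for images sharing an animal. The script is acceptable if disagreement falls within a tolerance chosen beforehand.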